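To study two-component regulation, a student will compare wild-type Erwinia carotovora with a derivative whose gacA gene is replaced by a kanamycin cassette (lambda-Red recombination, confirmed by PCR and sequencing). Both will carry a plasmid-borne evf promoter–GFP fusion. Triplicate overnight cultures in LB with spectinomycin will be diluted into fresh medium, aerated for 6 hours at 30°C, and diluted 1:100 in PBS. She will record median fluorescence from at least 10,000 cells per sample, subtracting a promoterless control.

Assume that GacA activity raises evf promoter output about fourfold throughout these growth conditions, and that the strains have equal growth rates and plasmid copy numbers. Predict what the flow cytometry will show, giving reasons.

The fluorescence of a cell carrying stable GFP reflects its rate of synthesis, balanced mainly by dilution through growth. With equal plasmid copy numbers and growth rates, a fourfold difference in promoter output should become a fourfold difference in GFP per cell. Aeration supports chromophore maturation in both strains, and subtracting the promoterless control removes autofluorescence and vector background.

One possible complication is that the cassette affects a neighbouring gene, or that recombination introduced a mutation elsewhere. Sequencing confirms the intended replacement without excluding either. To change the prediction, however, such a defect would have to alter evf expression substantially while leaving growth and plasmid number untouched. The gene usually downstream of gacA is uvrC, whose role in DNA repair should matter little in these unstressed cultures, and a chance mutation in another evf regulator is unlikely. Complementation would confirm the attribution, but there is no reason to adjust the expected result.

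Another consideration is GFP inherited from the overnight cultures. This would distort the comparison only if much of it remained and it reflected a different ratio between the strains. Several doublings in six hours will dilute it considerably, and the fourfold difference is assumed to hold throughout, so any remainder carries the same ratio.

Flow cytometry should therefore show the gacA mutant population shifted to lower fluorescence, with a background-subtracted median about 25% of the wild-type value, a difference of roughly 0.6 log10 units. The raw medians will differ somewhat less because both include background. The mutant should retain the basal signal from GacA-independent transcription, and the reduction can reasonably be read as positive regulation of evf by GacA, whether direct or indirect.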